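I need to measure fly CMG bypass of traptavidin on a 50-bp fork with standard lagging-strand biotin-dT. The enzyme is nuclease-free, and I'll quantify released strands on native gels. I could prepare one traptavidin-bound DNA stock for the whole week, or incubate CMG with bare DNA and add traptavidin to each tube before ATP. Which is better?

Degraded DNA posing as product is the obvious worry, but this enzyme has no nuclease. What matters more is that my measurement needs a successful start as well as a successful passage, and such measurements undercount ability. Injured rats that decline to grip a rotating rod score zero, however well they could walk.

My non-starters would be helicases that never load. The premade stock could cost half the unwinding, probably through hindered loading, and I'd call that stalling.

So I'll take the second route: 5 nM fork, 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C, then saturating traptavidin, then 2.5 mM ATP with free biotin. I won't substitute streptavidin, which comes off this attachment in duplex DNA, and I'll check beforehand that traptavidin survives a biotin challenge on the duplex alone.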